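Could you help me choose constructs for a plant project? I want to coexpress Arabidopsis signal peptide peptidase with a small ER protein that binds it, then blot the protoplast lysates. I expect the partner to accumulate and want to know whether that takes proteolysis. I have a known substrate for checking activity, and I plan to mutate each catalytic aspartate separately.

Comparing wild type with aspartate mutants is standard, but those substitutions can remove more than catalysis. In the mammalian relative SPPL2c, either one weakens binding to Frey and prevents its accumulation on coexpression, while an inactive PAL-motif mutant still makes Frey accumulate. If the aspartates help shield a bound partner from degradation, and if your enzyme works that way, your two mutants would agree on the wrong answer.

Make a PAL mutant that leaves both aspartates alone. Test it on your known substrate first, and try another substitution if it still cuts.

Next, transfect several independent protoplast preparations with empty vector, wild type, one aspartate mutant or the PAL mutant. Adjust the DNA to obtain comparable protease levels, and blot both partner and substrate.

Accumulation with either inactive mutant means that cleavage is not required. If neither supports accumulation, compare binding by co-immunoprecipitation, and lean toward proteolysis only if they still hold the partner. For this cloning round, order the PAL primers in place of the second aspartate pair.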